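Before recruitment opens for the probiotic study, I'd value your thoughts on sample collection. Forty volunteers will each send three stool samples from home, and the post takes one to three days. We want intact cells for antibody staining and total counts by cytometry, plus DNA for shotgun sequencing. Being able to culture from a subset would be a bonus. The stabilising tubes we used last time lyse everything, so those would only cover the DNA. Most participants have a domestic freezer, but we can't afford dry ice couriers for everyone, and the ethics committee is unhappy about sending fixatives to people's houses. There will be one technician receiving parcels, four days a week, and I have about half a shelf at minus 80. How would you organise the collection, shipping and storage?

I'd have participants split each stool between a DNA stabilising tube and a glycerol tube, then post both that day. Skip home freezing, since thawing in transit damages cells.

1. Supply a collection sheet, scoops, your previous DNA tube and a preweighed tube holding 5 mL of 20% glycerol in PBS with 0.1% cysteine, for about 1 g of stool. Clear both liquids with ethics.
2. Use insulated, leakproof UN3373 packaging with gel packs frozen at home. Cooling rarely lasts beyond 48 hours, so record collection times and include a temperature indicator.
3. Have participants post on Monday or Tuesday, with your technician working Tuesday to Friday.
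4. On arrival, reweigh and homogenise. Filter and fix a measured portion for counts per gram, using SYBR Green and counting beads.
5. Freeze three unfixed glycerol aliquots and one DNA aliquot. Those 480 vials fill six 81-place boxes, which should fit your space. Stain each person's three samples together.
6. For culture, ask a few local volunteers to deliver fresh stool within hours, sealed with an anaerobic sachet.

Before recruiting, compare fresh samples from three to five donors with one, two and three days of simulated postage followed by freezing. If counts or staining drift, pay for next-day delivery, or have participants freeze all three glycerol samples for one drop-off.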